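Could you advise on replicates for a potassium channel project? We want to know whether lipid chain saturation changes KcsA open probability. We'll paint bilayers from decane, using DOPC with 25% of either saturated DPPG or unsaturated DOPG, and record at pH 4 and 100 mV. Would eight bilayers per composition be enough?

Before counting, ask whether the two treatments will arrive equally well. An ingredient that dissolves badly is underdelivered every time, and replication can't average away that bias.

Saturated DPPS is too insoluble in decane for reliable painting, and I suspect DPPG is too. You might then attribute to saturation an effect of simply having less anionic lipid. Using only DOPG would abandon the question.

Check whether your DPPG mixture stays clear in decane at room temperature. If it doesn't, pilot the method used for DPPS and SNAREs. Mix 5 µL of 30 mM aqueous lipid with 1 µL of protein liposomes, and vacuum-dry over the aperture for an hour. Add buffer inside the cup, push a little through the plug, fill the other chamber, and reseal with plain decane. DPPG incorporation and KcsA's survival of drying both need validating. Then prepare both compositions that way, and choose your replicate number from the pilot's scatter.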